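Anyone implanting mouse melanoma cells would assume that a batch with high viability will make good tumours. Yet B16F10 cells that have grown crowded and black give fewer or smaller ones, probably because they have shifted toward a mature, slower-growing state. The viability stain cannot see this.

Physiologists meet something similar in cultured rat visceral fat. Angiotensin II lowers lipoprotein lipase mRNA in tissue from fed rats at midday, but seems inactive in tissue from fasted rats, probably because a signalling protein is scarce. In both cases, a uniform test inherits whatever came before it.

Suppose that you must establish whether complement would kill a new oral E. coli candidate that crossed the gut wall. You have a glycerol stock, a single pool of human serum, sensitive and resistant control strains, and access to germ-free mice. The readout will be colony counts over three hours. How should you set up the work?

The open decision is how to get from frozen stock to inoculum. That culture corresponds to the melanoma dish or the rat's last day, and a healthy starting count says little about the state it leaves. Defaulting to LB can make a strain look safer than it is.

Unlike crowded melanoma cultures, neither kind of bacterial culture should be discarded, because the effect varies by strain. A probiotic killed after LB can multiply in serum after M9 glucose, for reasons unknown. On thin evidence, cells from mouse feces resemble the M9 cultures.

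1. Dilute washed starters, including controls, 1:100 into LB and into M9 with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂.
2. Grow at 37°C for 16–24 hours, matching growth phase.
3. Wash twice, adjust to about 10⁶ CFU/mL, and promptly mix one part with nine parts normal or heat-inactivated serum.
4. Count at zero, one and three hours, and judge on the highest survival.
5. Confirm with uncultured fecal bacteria from mice carrying that strain alone for five days.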